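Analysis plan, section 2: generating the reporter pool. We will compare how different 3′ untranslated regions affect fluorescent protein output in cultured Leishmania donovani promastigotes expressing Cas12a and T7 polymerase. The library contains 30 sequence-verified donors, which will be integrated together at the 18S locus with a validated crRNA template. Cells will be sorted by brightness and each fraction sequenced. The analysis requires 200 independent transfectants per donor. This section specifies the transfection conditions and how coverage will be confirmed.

Routine electroporation in homemade Tb-BSF is the standard choice, and its weakness is a yield too low for pools needing millions of transfectants. Those call for the roughly 20-fold more efficient Lonza Basic Parasite Nucleofector kit, at 10⁸ cells per cuvette. Our 30 donors require only 30 × 200 = 6,000 transfectants. With Cas12a cutting, L. donovani gives about one per 500 cells in Tb-BSF, so 10⁷ cells should supply around 20,000. We will therefore use one routine Tb-BSF cuvette, confirm the yield by limiting dilution, and check representation by sequencing.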